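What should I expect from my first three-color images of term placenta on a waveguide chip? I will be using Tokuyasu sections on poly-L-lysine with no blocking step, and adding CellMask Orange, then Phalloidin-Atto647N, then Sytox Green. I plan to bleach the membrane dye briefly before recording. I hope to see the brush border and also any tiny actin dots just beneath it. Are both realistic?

The brush border is realistic, but the dots may be hard to trust. Your combination can give dense bright actin-channel spots on the chip surface, which look like puncta. Phalloidin without CellMask doesn't give them. The stains might interact, dye on the coating might trap phalloidin, or CellMask aggregates might bleed through, but none of this is established. Atto565 phalloidin and CellMask Deep Red give the spots too.

Expect a separate background from membrane dye stuck to the chip. Bleaching is a workable way to handle that and generally leaves stable tissue signal, but don't count on it for the spots.

Put neighboring sections in separate wells with each of the two stains alone and with both. Image all channels at identical settings, at low and high magnification, including bare chip. With no spots, carry on. Mask spots that need both stains and stay off tissue. If they overlap tissue, first try adjacent sections on separate chips, at the cost of fine colocalization.

Until you have checked, use the co-stain for the brush border and judge dots only without CellMask.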